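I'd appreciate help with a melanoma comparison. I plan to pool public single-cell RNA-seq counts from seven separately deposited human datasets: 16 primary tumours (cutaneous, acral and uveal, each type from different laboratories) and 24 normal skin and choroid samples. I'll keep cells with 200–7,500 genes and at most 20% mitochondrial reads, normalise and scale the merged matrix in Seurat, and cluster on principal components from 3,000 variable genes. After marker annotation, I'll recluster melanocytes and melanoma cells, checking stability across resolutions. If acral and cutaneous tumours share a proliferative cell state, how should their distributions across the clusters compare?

Consider what happens to a proliferating cell on its way into your matrix. Each laboratory handles and dissociates tissue differently, losing different fragile cells and inducing different stress transcripts. Capture chemistry determines which RNAs are recovered, ambient RNA adds a local background, and each counting pipeline treats introns and gene names differently. Your filters remove poor cells but leave these signatures in the survivors. Normalisation mainly adjusts depth, and scaling the merged matrix preserves differences between datasets, which then enter the variable genes and principal components.

To be harmless, those differences would have to be small beside the shared programme. Proliferation is a strong signal and may pull some cycling cells together, but laboratory effects span many genes. Malignant cells also carry patient-specific copy-number changes, which commonly separate tumours even within one laboratory. Reclustering the melanocytic cells makes both effects more prominent, and the resulting clusters can be perfectly stable across resolutions. Because subtype is confounded with laboratory, you cannot assign that separation to biology.

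I would therefore expect acral and cutaneous cells to occupy largely separate, patient- or dataset-dominated clusters even if they share a proliferative state. Lack of overlap would not count against sharing. Check whether T cells or endothelial cells also split by dataset, then identify programmes within each tumour and ask whether the same MKI67, TOP2A and MCM-containing programmes recur in both subtypes. Harmony or Seurat integration can help display the correspondence, but may also erase real subtype differences, so let the within-tumour evidence carry the conclusion.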